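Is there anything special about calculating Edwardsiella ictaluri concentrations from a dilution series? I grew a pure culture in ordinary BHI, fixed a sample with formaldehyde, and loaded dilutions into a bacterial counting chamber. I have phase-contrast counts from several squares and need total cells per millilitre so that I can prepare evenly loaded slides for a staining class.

Your usual chamber calculation is fine. This species can be troublesome when counting depends on colony growth, since plain BHI agar may give patches unless catalase is added at 100 U/mL. You are viewing fixed cells directly, so their ability to grow on agar is irrelevant. Divide the mean cells per square by the volume above one square in millilitres, then multiply by the overall dilution factor, including the dilution from the fixative. Report the answer as total cells per millilitre and dilute for your slides accordingly.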